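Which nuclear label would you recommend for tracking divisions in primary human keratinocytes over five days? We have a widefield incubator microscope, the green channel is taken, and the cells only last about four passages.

I would use lentiviral H2B-mScarlet or H2B-mCherry under a PGK or EF1α promoter, since it stays on chromosomes throughout mitosis.

Transduce at first passage, aiming for 30 to 50% positive cells, and image three days later, skipping selection to save passages. Use concentrated virus in keratinocyte medium, because serum and calcium trigger differentiation.

Image every 10 minutes at 10x, with dim light and 2×2 binning. Seed sparsely, fill spare wells with PBS against evaporation, and compare growth with an unlabelled, unimaged well.

If virus is impractical, try SPY650-DNA or SiR-DNA (about 100 to 250 nM for the latter). Pilot the full five days, as DNA dyes can slow cycling under repeated illumination.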